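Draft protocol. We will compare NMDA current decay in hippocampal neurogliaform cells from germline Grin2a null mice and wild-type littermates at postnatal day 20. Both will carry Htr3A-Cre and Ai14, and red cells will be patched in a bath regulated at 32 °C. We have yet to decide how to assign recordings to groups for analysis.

Comments. Temperature affects decay, but yours is regulated.

Choosing knockout cells by a reporter can mislead when the deletion must happen separately in each cell, because those that escape mask the effect. With floxed Grin1, this very driver leaves about half of red neurogliaform cells with NMDA/AMPA ratios above 1 and only a quarter without synaptic NMDA current, so each needs functional classification.

Your null allele is inherited, however. Every cell lacks the gene from conception, and Cre merely supplies the colour. No recombination at Grin2a is needed, so none can fail.

1. Genotype each animal as usual.
2. Record from red neurogliaform cells.
3. Assign every recording its animal's genotype and compare the groups.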